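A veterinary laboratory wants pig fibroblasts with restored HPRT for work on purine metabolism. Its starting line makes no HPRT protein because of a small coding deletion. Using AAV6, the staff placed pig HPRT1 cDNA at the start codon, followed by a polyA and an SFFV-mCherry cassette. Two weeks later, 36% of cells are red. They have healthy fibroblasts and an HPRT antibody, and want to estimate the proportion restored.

Begin with what produces each signal. A cell turns red if it holds the donor and SFFV is active. It makes HPRT only if the donor is correctly integrated and the native promoter still works. A nearby internal promoter may suppress the native one, and a polyA need not prevent that.

Let F be the red fraction, a the share of red cells correctly integrated, and b the share of those expressing HPRT. The restored fraction is P = F × a × b. Answering 36% assumes that a and b both equal one, but b can be nearly zero. Evidence for this failure is narrow, its mechanism is unproven, and such donors work at some loci, so test yours.

1. Stain HPRT in edited, unedited, donor-only and healthy cells. Subtract unedited background to obtain P, and compare intensity with healthy cells.
2. Calculate P/F, which estimates a × b. Trust mCherry only if this is near one.
3. If it is low, assess a by junction PCR or ddPCR, with one primer outside the homology arm. Frequent correct integration implicates b, which sorting cannot improve.
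4. In that case, make both proteins depend on one transcript. Use cDNA without its stop codon, P2A, mCherry, WPRE and polyA, between arms of about 850 bp. Include no internal promoter, and keep the genome below about 4.7 kb. The reporter can work this way because fibroblasts transcribe HPRT1.
5. To save vector, titrate AAV6 in serum-free medium from two hours before electroporation, restoring serum about four hours after adding virus. Check that fibroblasts tolerate this.
6. Repeat the stain and ratio, then plate the required number of expressing cells divided by P.
7. Measure HPRT activity in bulk and sorted red cells. Expect bulk rescue roughly proportional to P.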